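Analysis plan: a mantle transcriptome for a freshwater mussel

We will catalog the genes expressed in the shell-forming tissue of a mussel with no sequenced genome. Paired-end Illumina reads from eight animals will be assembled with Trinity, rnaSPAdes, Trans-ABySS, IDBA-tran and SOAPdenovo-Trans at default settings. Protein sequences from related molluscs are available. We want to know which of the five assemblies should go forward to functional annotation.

We will not simply keep the assembly with the best read-based score. In model animals and plants, RSEM-EVAL favors complete assemblies even when they are heavily duplicated, whereas TransRate favors lean ones even when they are fragmented. Their average rankings are nearly reversed, so the score chosen largely determines the assembly kept. Findings vary between laboratories, and how far the pattern extends to non-model species is not established, so we will check it in the mussel.

1. Remove contigs shorter than 200 bases from every assembly.

2. Run RSEM-EVAL, from DETONATE, and TransRate on each candidate with the same reads. If they share a leader, keep it. If one score's leader ranks low under the other, the conflict affects our data.

3. Assess full-length recovery. Lacking a genome, we will first try counting complete BUSCOs, which are conserved genes expected in single copy, and known mollusc proteins nearly spanned by one contig. Coverage will not be summed across contigs, because a gene in pieces would then look whole.

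4. Assess redundancy separately, using duplicated BUSCOs and TransRate's fraction of uncovered bases. BUSCO completeness cannot do this job because it includes duplicated genes. Compare candidates with one another without a fixed limit, as true isoforms and paralogs also raise duplication.

5. Where the scores disagree, start from our purpose of annotation. Shortlist the most complete assemblies and try the least redundant among them.

6. If we try clustering contigs to reduce duplication, work on a copy and repeat steps 3 and 4. Clustering can preserve completeness, lower duplication and improve TransRate while worsening RSEM-EVAL, so a poorer RSEM-EVAL score alone will not disqualify the copy.

7. Tabulate both scores beside recovery and redundancy for every candidate, and send the selected assembly for annotation.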